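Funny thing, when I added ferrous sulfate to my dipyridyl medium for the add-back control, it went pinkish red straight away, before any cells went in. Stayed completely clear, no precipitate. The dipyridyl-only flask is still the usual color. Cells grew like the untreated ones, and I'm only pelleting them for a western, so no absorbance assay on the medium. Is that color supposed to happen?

Yes, that color is supposed to happen. Dipyridyl binds ferrous iron, three molecules to each iron, to make an intensely red, soluble complex. It forms almost instantly and is visible even at low micromolar concentrations. The dipyridyl-only flask keeps its usual color because there is too little ferrous iron in the medium to show much.

Your add-back also behaved as it should. The medium stayed clear, and the cells grew like the untreated ones, which is what you expect once the added iron has tied up the chelator and left enough available for growth.

The color won't affect your western, so go ahead and harvest. Nearly all of it will leave with the supernatant, and if the pellet looks pink, one rinse in cold PBS is plenty. If you match loading by OD600, blank that culture against its own uninoculated medium or read the cells after resuspending them in PBS. The complex absorbs most strongly near 520 nm and only slightly at 600 nm, so any correction will be small.

For future runs, keep the same concentrations and make the ferrous sulfate stock fresh in water, since it oxidizes on standing. The immediate color change is a handy check that both the iron and the chelator went into the flask.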